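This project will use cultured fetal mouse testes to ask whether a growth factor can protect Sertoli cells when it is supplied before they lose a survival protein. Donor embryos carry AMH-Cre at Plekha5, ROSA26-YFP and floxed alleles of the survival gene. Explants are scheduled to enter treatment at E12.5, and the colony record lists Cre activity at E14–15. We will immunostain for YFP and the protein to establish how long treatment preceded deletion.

A quick subtraction would credit us with about two days of pretreatment, when there may be none before excision. Published dates are upper bounds on onset. This driver can label essentially all Sertoli cells by E12.5, with protein loss about a day later.

We will therefore first stain uncultured E11.5 and E12.5 gonads, sexing the former by PCR. Explants will be fixed after one and two days. Cre-positive reporter embryos with wild-type target alleles will serve as controls.

Sertoli cells will be identified by GATA4 and, where possible, cord position, excluding PAX8-positive rete. Per embryo, we will calculate the YFP-positive fraction of Sertoli cells and the protein-negative fraction of YFP-positive cells. PCR on sorted cells will confirm excision.

Each transition will be reported as an interval, or as occurring "by" the first stage if already complete. If starting tissue is labeled but retains protein, we will claim only that treatment preceded protein loss. Because reports differ between labs and culture may alter timing, we will verify both the lag and the unproven E11.5 baseline ourselves.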